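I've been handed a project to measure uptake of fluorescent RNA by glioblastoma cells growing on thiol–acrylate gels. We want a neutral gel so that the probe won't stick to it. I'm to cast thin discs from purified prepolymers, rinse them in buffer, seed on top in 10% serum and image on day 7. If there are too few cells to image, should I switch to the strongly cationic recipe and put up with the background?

Before accepting that trade, I should ask whether the preferred material would have had a fair test. It goes into use with hardly any cleaning after it is formed, so I'd be testing it together with the remains of its manufacture. If those do harm, a substitute that overrides the harm looks like the only option, although the first choice might work once clean.

That is a real possibility with this chemistry. Rinsed neutral gels can support less than a tenth as many cells as strongly cationic ones, yet draw level after dialysis and disinfection. Unbound chains or solvent are probably responsible, with charge covering for them. This rests on one cell line, and no substance has been pinned down. Still, switching could cost me the low background that the assay needs, for the sake of a charge that the cells can do without.

My next move would be to dialyze the cured neutral discs in a large bath of water for several days, changing it each morning. Then they'd get an hour in 70% ethanol, three sterile PBS washes and an hour in medium at 37°C. I'd seed them alongside rinsed and ethanol-only discs, with cationic gels treated in the same ways as a benchmark. I'd extend dialysis until neutral counts stop rising, and remeasure stiffness and swelling in case ester links have hydrolyzed. If the dialyzed neutral discs approach the benchmark, I'll run the uptake assay on those.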